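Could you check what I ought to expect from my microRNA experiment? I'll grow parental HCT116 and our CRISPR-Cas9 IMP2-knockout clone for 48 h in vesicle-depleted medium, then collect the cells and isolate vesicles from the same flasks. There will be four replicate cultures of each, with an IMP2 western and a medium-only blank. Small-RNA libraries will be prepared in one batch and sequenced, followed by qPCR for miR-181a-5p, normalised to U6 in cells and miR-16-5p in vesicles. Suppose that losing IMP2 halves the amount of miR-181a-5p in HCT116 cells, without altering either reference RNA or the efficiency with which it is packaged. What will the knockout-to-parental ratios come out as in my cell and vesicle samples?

I'll begin with what each ratio compares. In cells, miR-181a-5p halves while U6 stays constant, giving 0.5. With unchanged packaging efficiency, the vesicles receive half as much miR-181a-5p relative to miR-16-5p, again giving 0.5. If the knockout releases fewer vesicles, target and reference fall together, so yield cancels.

What else differs between the samples? The knockout is one clone and the parent is a mixed population, so clonal history or off-target editing could shift this microRNA. Four cultures and a western would not expose that. However, you have supposed that IMP2 loss itself causes the halving, and changing the prediction would need a separate, sizeable effect on this particular RNA or its references. Nothing given points to one. A rescue or second clone would matter for proving causation from real data, but I see no reason to adjust the expected number.

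I also wonder about residual serum RNA, since depletion is incomplete and these conserved microRNAs look the same in cattle and humans. An added background would not cancel as yield does. For illustration, with equal yields and a clean reference, background equal to 10% of the parental miR-181a-5p signal would move the ratio from 0.50 to about 0.55. It would need to approach the cell-derived signal to obscure the effect badly. Your medium-only blank tests this directly when carried through isolation and both assays, and a blank roughly five cycles later than the samples would contribute only about 3%.

I therefore expect knockout-to-parental ratios of about 0.5 in both cells and vesicles. That corresponds to a ΔΔCt of about +1 and a sequencing log2 fold change near −1, provided most other microRNAs are stable. The vesicle-to-cell enrichment should be unchanged, with the vesicles simply reflecting the lower cellular level.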